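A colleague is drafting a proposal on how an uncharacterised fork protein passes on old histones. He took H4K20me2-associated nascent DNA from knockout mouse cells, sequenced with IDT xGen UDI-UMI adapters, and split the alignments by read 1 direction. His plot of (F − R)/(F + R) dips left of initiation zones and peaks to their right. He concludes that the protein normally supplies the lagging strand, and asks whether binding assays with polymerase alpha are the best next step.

The natural first move is to read that plot as leading-strand enrichment and look for partners on the deprived lagging side. With these libraries, that could send the whole proposal to the wrong side of the fork. The xGen UDI-UMI adapters are reported to make SCAR-seq read the complement of nascent DNA, so forward nascent molecules accumulate in R.

Since he split the alignments directly, he should replot them once as **(R − F)/(R + F)**. His pattern then means that old histones favour the lagging strand in the knockout. The leading strand is the relatively deprived one, making the POLE3 and POLE4 subunits of polymerase epsilon more plausible first candidates.

Before ordering reagents, he should run H4K20me2 from MCM2-2A cells through the same preparation and analysis, because the inversion is supported only by a methods note citing the supplier. A correctly oriented control will be negative on the left and positive on the right. Comparing his knockout with fork directionality cannot replace this check, since the knockout's true bias is unknown.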